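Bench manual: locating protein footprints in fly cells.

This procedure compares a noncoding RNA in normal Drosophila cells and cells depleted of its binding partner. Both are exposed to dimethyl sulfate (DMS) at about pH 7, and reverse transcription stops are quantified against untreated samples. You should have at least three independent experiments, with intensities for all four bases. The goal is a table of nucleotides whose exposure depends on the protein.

1. Tabulate repeatable U and G signals along with A and C. The usual A/C filter can erase a footprint, since even a strong G band may disappear on binding.
2. Label reactive uridines as possible pseudouridines before proposing any odd conformation. The modification seems to favor DMS reaction, although labs disagree, so verify it in this RNA.
3. React roughly 30 micrograms of unprobed total RNA with 0.17 M CMCT (denaturing urea-bicine-EDTA, about pH 9, 37 °C, 10 minutes). This tags G, U and pseudouridine.
4. Precipitate and transfer to 50 mM sodium carbonate, 2 mM EDTA (pH 10.4, 37 °C, four hours), so that only pseudouridine stays tagged.
5. Compare stops with a mock reaction lacking CMCT, skipping strong natural stops because they obscure the answer. Sites responding to both reagents are probably exposed pseudouridines, and CMCT-only sites are probably shielded ones. DMS-only sites may be ordinary uridines in unusual surroundings.
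6. Flag DMS changes averaging at least 1.5-fold across your experiments. This conventional threshold does not prove contact, because refolding also changes exposure.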